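Watching fly S2 cells finish dividing in MG132, one might decide that they ignore this inhibitor of protein breakdown. Added as chromosomes separate, it arrests certain human cells at once. But fly cells arrest too if dosed 30–60 minutes beforehand, probably because they take it up slowly. A system tested before it is ready can pass for one that cannot respond.

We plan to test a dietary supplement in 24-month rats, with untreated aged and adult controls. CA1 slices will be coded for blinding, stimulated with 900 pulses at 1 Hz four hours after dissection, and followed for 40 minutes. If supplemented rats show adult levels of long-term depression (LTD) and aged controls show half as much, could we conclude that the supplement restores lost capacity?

That conclusion rests on one early test of the weakest group, where slowness would resemble inability. Like the fly cells, the aged controls may simply need more lead time, here between dissection and stimulation. The supplement could then be credited with restoring something that was never lost, when it merely brought it forward.

LTD at 1 Hz takes hours after slicing to develop fully, and aged slices largely catch up with adults by about six hours without treatment. We could therefore claim only more LTD at four hours. To claim greater capacity, start trains in fresh slices at 5–7 hours, with times balanced across all three groups, and check that each has plateaued before comparing them.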